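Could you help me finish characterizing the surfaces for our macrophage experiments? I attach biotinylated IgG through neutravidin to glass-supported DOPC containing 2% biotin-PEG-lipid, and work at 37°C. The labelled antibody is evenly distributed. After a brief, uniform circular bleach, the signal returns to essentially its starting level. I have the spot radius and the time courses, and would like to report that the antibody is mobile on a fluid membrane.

Your reading is sound. Hidden gel nanodomains are a concern when neutravidin binds a bilayer only a few degrees above its melting range. Those surfaces need atomic force imaging before and after coupling, plus a fluid diffusion reference. Your lipid is DOPC, which melts more than fifty degrees below your working temperature, so the standard analysis will do.

Calculate the mobile fraction as (final − postbleach)/(prebleach − postbleach). Obtain D = 0.224w²/t from spot radius w and recovery half-time t. Average across independent bilayers and report mobile antibody on a fluid membrane.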